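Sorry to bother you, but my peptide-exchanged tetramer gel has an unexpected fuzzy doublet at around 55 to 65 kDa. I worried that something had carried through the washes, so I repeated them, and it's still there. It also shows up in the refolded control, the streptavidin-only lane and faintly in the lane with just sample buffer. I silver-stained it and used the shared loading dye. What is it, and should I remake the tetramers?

It's almost certainly keratin from skin or dust, and you don't need to remake the tetramers. Keratin typically gives a fuzzy doublet at that size, and silver stain picks up tiny amounts. Its presence in the buffer-only lane means it is coming from the gel workflow, which explains why more washing made no difference.

The shared loading dye, or the reducing agent added to it, is the likeliest source. Next come dusty tubes and tips, then the running buffer, tank or gel plates. Bands confined to loaded lanes point to the dye or plasticware, whereas a line continuing across unused lanes points to the buffer or gel.

To check, run the old dye alone beside freshly made dye with fresh reducing agent, leaving an empty lane between them. Use clean gloves, a new box of tips, fresh running buffer and a rinsed tank. If only the old dye gives the doublet, replace it and keep your own small aliquots. If both do, try a precast gel and fresh water for your solutions. A faint trace is common with silver and can be ignored.

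If you're checking for leftover TAPBPR, run some purified protein alongside so you can distinguish it from the keratin just above. Provided the tetramers stain your control cells normally, go ahead and use them.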